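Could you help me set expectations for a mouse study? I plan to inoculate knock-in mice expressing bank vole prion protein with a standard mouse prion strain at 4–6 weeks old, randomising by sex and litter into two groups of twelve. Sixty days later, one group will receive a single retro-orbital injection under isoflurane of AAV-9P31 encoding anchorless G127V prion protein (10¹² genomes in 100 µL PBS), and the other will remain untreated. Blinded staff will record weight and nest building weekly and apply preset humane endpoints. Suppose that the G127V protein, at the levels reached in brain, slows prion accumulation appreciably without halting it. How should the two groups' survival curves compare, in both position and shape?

Prion disease becomes terminal at a fairly reproducible level of accumulation and damage, so mice given the same inoculum usually reach endpoint close together. Slowing accumulation from day 60 lengthens the remaining journey without changing its destination.

An untreated control leaves open whether the vector or an immune response alters survival independently. To mislead, that effect would have to shift the endpoint by weeks. A single AAV dose of this size is generally well tolerated, and mice expressing vole prion protein should be largely tolerant of a nearly identical variant. Brief anaesthesia is also unlikely to matter months later. These effects should be small beside appreciable slowing, although a control vector would sharpen the attribution.

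Variation in injection and brain expression is more likely to show, but should spread the delay rather than erase it.

The treated curve should therefore lie to the right, with a longer plateau followed by a similarly steep or somewhat broader fall to zero. No lasting survivor fraction is expected. As a rough illustration, if controls reach endpoint at 170 days and progression after day 60 slows by 30%, treated mice would reach it near 217 days. Weight loss and declining nest building should be correspondingly delayed.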